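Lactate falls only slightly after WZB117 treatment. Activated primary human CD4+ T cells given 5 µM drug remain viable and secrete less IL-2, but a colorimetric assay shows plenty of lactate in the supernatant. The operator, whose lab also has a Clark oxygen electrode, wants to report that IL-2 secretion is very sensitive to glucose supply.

Suspect reduced respiration. In these cells, WZB117 cuts oxygen use from 1 µM, while complete glycolytic blockade needs around 100 µM. Findings differ between labs, so verify this with your electrode. Run vehicle and doses spanning that range in glucose-free medium containing glutamine, where an oxygen effect cannot reflect blocked import. Then add glucose and measure lactate production. Keep only a dose that strongly suppresses lactate while respiration and viability match vehicle. Probably none will, in which case test IL-2 secretion by glucose withdrawal and add-back.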